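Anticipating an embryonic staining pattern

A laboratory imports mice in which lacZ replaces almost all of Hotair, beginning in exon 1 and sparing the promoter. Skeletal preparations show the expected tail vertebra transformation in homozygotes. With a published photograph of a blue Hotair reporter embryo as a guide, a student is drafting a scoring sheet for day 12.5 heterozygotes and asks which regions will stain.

Plan for little or no specific staining, and put that outcome on the sheet. Near-complete Hotair replacement produces the skeletal phenotype but fails as a reporter despite its retained promoter. Faithful tail bud and genital tubercle staining belongs to the smaller allele starting in exon 2, so check the photograph's source against your breakpoints.

Confirm by staining about five heterozygotes alongside wild-type littermates and a proven lacZ line. If only the proven line stains although wild types contain the RNA, obtain the pattern from in situ hybridization or the exon 2 allele.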